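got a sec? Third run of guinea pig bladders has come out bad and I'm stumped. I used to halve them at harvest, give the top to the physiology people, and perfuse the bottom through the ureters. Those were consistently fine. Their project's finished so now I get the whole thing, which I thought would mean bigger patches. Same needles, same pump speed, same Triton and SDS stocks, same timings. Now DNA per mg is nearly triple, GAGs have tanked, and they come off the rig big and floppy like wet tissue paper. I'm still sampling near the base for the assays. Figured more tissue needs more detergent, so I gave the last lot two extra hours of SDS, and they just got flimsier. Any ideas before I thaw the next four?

I think you lost your drain when you stopped halving them. Fluid used to enter through the ureters and leave by the cut edge. Now it fills the bladder, which can happen even with the urethra open, leaving more DNA in a thinner wall with less collagen and GAG. Stretching probably damages the matrix while pooled fluid lets DNA settle back onto it. Extra SDS fixes neither and strips more matrix.

Thaw just one and watch it on PBS at your usual speed, stopping as soon as it swells. Then cut a few millimetres off the dome, which still leaves most of your extra patch area. It should collapse and stay slack with outflow matching inflow. If it doesn't, widen the opening. Run that bladder submerged, with the drain open and your original timings, checking occasionally for clogs. Keep the outlet at bath level to avoid back pressure. If DNA, GAGs and wall thickness return to your old values, you've found the problem.

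Halve a second and run it the old way as a control. If that fails too, check the stocks and how these were frozen. Assay both base and upper wall on the larger one, since the upper wall may clear more slowly. If only that lags, increase solution volume or changes before adding time.

Since you want patches, your fallback is to slit them from neck to dome and agitate them as loosely pinned sheets, which still gets you the bigger area.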